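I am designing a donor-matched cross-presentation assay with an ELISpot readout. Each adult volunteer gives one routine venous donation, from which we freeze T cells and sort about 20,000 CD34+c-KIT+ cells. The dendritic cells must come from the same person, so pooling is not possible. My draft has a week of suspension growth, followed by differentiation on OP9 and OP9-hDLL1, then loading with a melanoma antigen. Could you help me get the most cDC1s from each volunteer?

Seed the progenitors on the day of sorting onto irradiated human bone marrow mesenchymal stromal cells (MSCs) and OP9-hDLL1 at three to one. Your draft suits cord or mobilized blood. Cells from a routine donation may not multiply in suspension, and they often yield little on OP9 feeders alone. Using MSCs in place of parental OP9 can give about ten times as many live cells, or some 100-fold growth overall, and it favors the cDC1 phenotype.

1. Lift both feeders with 0.05% trypsin the day before. Give the MSCs 16 Gy and the OP9-hDLL1 30 Gy.
2. Dispense 2,250 MSCs plus 750 OP9-hDLL1 into each well of a round-bottom 96-well plate, in IMDM supplemented with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
3. Wash off unattached cells gently 24 hours later, then add 1,000 CD3−CD19−CD34+c-KIT+ cells to each well.
4. Include 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF.
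5. Exchange half the medium, cytokines included, at intervals of six to seven days.
6. Collect between days 14 and 21, on whichever day performs best in a practice run.
7. Sort XCR1+CLEC9A+ cells before antigen loading. Otherwise, cDC2-like cells could account for your spots. CD141 alone will also let in CD14+ monocytic cells.

To see whether one donation is enough, divide the cDC1s your ELISpot needs by the product of gated yield per progenitor and sort recovery. Measure that yield yourself, because the fully XCR1+CLEC9A+ cells are only part of the cDC1-like output. Scale up by adding wells.

The support for this recipe is narrow and other laboratories' experience is mixed, with serum-free OP9 culture working for some. Before using study volunteers, run spare donor cells on both feeder combinations and compare how many cDC1s you recover.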